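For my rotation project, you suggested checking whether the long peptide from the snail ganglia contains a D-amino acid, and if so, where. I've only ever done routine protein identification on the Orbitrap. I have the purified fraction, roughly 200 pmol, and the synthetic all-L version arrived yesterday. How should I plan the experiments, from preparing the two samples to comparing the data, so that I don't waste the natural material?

Compare retention first, then localise any difference, developing everything on the synthetic peptide.

1. Split the natural fraction into 10 pmol aliquots in low-bind tubes, reserving half.
2. Confirm matching masses, sequences and modifications, especially amidation. Reduce and alkylate both if there are disulfides.
3. Run natural, synthetic and a 1:1 mixture on a shallow nanoLC gradient, using about 200 fmol each with blanks between. Two peaks indicate an isomer, although one doesn't exclude it.
4. Collect targeted MS/MS in triplicate at matched charge state and signal, trying HCD energies of 20, 25 and 30. Include each abundant charge, since a lower one can fragment well yet hide the site. Look for intensity differences exceeding replicate scatter. Gains in doubly charged y ions may hint at the position, but matching spectra don't exclude a D-residue, especially near either end.
5. Digest 10 pmol of each and find which piece shifts in retention.
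6. Order single-D candidates for that piece and confirm by coelution, since isoAsp or Leu/Ile swaps can mimic epimers.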